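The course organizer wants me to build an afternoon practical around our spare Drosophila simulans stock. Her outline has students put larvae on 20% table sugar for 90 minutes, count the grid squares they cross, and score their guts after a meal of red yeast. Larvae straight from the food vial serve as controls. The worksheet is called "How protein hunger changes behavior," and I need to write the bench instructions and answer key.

I should add a dish in which sugar-treated larvae get 15 minutes of plain water before testing. Students will compare them with vial controls and larvae left on sugar, once for squares crossed and separately for yeast eaten.

My reason is that 20% sucrose is about 0.58 M and draws water out of the animals. After 90 minutes, melanogaster larvae drink about double the usual amount, and a quarter of an hour on water settles their crawling although they have had no protein. With only the original two groups, the class would see red guts and fast larvae and assume that one need explained both.

The key will say that slowing after water points to thirst, that leftover speed may be nutritional, and that yeast feeding is evidence of protein appetite only. I must also specify one quick rinse for everyone, since larvae forgotten in a wash dish could recover by accident.

I don't know that simulans follows the same timing. I'll check its drinking and recovery myself before printing anything.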